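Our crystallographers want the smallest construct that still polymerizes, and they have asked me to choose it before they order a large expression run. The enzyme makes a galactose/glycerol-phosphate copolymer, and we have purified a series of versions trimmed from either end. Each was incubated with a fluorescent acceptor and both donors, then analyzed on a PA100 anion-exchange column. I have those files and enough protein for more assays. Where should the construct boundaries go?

Ordinarily one would keep trimming until the late peaks disappear, but that confuses making short chains with making none. Galactose pulls a short acceptor forward in the gradient while glycerol-phosphate holds it back. A slow or distributive construct could add five repeats or more and still look dead, and I would wrongly declare the deleted region essential. The boundaries need to come from a high-percentage gel.

First I will build short standards, alternating transfers by mutants with only one functional transferase domain and removing each enzyme by filtration. They must separate from acceptor on 25% polyacrylamide before I trust a negative lane. I will also put them through our column, since the cancellation is known from only one polymer family on one column type.

Next I will set up 25–50 nM of each construct with 50–250 µM acceptor and 5 mM of each donor, adjusting from a full-length time course. Adding extra enzyme is tempting, but it encourages chains that start without acceptor. My controls will be full-length wild type, no enzyme, no acceptor and each donor alone.

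After quenching, I will add an equal volume of 2 M sucrose and run the samples with untouched acceptor on every gel. I will photograph fluorescence, which should reveal tiny tagged products, and then use the proven Alcian blue and silver stain. A construct qualifies if it produces an acceptor-dependent ladder or smear distinguishable from the acceptor and single-transfer controls. Those lanes define the positions, because both tag and charge affect migration.

Borderline constructs get an HPLC run with just the donor needed next. An earlier peak for galactose, or a later one for glycerol-phosphate, establishes only one transfer. To test polymerization, I can incubate overnight with a hundredfold donor excess and look for late material.

Then I will recommend the smallest qualifying construct, noting whether it is weaker than full length.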